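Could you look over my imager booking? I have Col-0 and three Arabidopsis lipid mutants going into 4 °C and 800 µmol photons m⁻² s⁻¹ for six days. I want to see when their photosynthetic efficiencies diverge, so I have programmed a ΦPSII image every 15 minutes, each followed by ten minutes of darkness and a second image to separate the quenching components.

Change the interval to 60 minutes and the darkness to two minutes. Each image needs a saturating pulse, and although pulses add few photons, measuring more than hourly can substantially inhibit chilled plants. Your mutants might then diverge because they tolerate flashes differently. Longer dark breaks can cause stress too, while two minutes allows most fast quenching to relax.

The safe limit is poorly established, so keep some plants of each line in identical conditions without daytime measurements. Compare predawn Fv/Fm daily and ΦPSII at the end, and lengthen the interval if the hourly plants lag.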